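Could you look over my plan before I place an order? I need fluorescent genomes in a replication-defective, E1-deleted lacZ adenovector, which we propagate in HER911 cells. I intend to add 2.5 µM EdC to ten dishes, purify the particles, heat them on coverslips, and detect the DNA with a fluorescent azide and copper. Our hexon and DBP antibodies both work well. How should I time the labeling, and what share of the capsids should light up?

Probably almost none would light up. EdC works in A549 cells, but it gives no useful viral DNA labeling in HER911 or HEK293. The vector still replicates, so a respectable titer would not warn you. Heating and click optimization cannot compensate for missing incorporation.

Order 5-vinyl-2′-deoxyuridine (VdU) together with acridine orange–6-methyl-tetrazine (AO-6MT). Do not substitute a standard tetrazine dye, because detection relies on the large rate increase that comes from the probe intercalating into DNA.

**Start with coverslips of your own producer cells.** Expose infected cultures to a VdU series reaching 50 µM during hours 16 to 20, and leave one without VdU. Treat them with 3% paraformaldehyde (15 minutes), 25 mM ammonium chloride (10 minutes), and 0.5% Triton X-100 (5 minutes). Stain DBP, the viral DNA-binding protein, using a red or far-red secondary. Finish all samples with fresh 50 µM AO-6MT in PBS (4 hours, 37°C).

**Decide whether to proceed.** The probe should mark DBP compartments clearly above the level in the culture without VdU. If only a positive control stains, suspect that your cells did not incorporate the analog. Titer labeled and unlabeled cultures too. You can expect progeny at 50 µM, but should know any cost in yield.

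**Label the ten dishes.** Add your chosen dose 4 hours after infection and keep it there through harvest. Packaging favors genomes replicated late, which an early pulse would miss.

**Stain the purified vector.** Let it attach to polylysine coverslips, then fix and quench it. Follow with hexon immunostaining in red or far-red and the same AO-6MT incubation. Omit both the heat and the copper.

**Count the capsids.** Set a cutoff using unlabeled vector processed in parallel, and divide the hexon spots above that cutoff by the total hexon spots. Labeling may well be incomplete, so measure this for each preparation.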